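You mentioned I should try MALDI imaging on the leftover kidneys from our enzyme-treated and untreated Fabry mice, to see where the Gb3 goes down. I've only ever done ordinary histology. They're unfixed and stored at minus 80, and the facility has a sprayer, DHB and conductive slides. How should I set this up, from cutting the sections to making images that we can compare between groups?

Your unfixed kidneys are ideal. Pilot one treated and one untreated kidney, then put every group on each slide, with wild type if available.

1. Attach the kidney to the chuck with a little water. Avoid OCT, which suppresses ionization.

2. Cut 10 to 12 µm sections at about minus 20 °C, through cortex, medulla and papilla. Thaw-mount on the conductive side, saving adjacent sections for H&E.

3. Vacuum-dry for 20 to 30 minutes. Skip fixation and alcohol washes. Warm stored slides in a sealed container to prevent condensation.

4. Use the facility's lipid spraying program, typically DHB at 15 to 40 mg/mL in 70% methanol. Adding C17:0 Gb3 gives you an internal standard.

5. Acquire in positive mode at 50 µm, over m/z 700 to 1300. Look for sodium adducts at 1046.7 (C16:0), 1130.8 (C22:0), 1156.8 (C24:1) and 1158.8 (C24:0), plus their hydroxylated forms, 15.995 and 31.990 higher. Confirm by MS/MS or high resolution, since potassium adducts mimic hydroxylation within 0.021 Da.

6. Normalize to the standard, or total ion current if necessary. Make separate images of non-, mono- and di-hydroxylated Gb3, each on the same intensity scale across groups. The hydroxylated forms may barely fall with enzyme, so a summed image can hide clearance.

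7. Outline cortex and medulla using the H&E and compare regional means, ideally from four or more mice per group, with each mouse as one replicate. Make non-hydroxylated Gb3 your main comparison, and report the other two classes alongside it.

If you need glomeruli, rerun selected areas on fresh sections at 10 to 20 µm.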